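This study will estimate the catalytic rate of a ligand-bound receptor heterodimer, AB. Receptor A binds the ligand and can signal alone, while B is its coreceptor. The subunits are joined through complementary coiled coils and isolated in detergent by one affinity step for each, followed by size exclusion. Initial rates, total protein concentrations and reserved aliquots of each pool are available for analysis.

Because A signals alone, it probably forms homodimers, which could constitute about half the material even after this purification. We will therefore measure the A:B molar ratio, R, in reserved aliquots by quantitative mass spectrometry. Assuming only AA and AB, the heterodimer fraction is f = 2/(R + 1). We will assay AA under matched conditions and, assuming independent contributions, calculate k_AB = [k_obs − (1 − f) × k_AA]/f from per-dimer rates, propagating uncertainty in f. This correction is untested here, so we will compare it with a composition-checked mutant preparation in which only AA is disrupted.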